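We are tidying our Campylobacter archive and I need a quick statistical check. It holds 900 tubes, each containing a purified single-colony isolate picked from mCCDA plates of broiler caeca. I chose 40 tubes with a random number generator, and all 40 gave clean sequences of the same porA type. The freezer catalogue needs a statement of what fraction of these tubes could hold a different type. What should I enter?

You can use the ordinary binomial limit. Matching picks mislead when they are taken to represent a caecum or everything growing on a plate, because abundant types can be missing from the pickable colonies. Your statement concerns the tubes themselves, and you sampled those at random. Every tube had the same chance of selection, whatever its isolate looked like on agar.

If a fraction p of the tubes held other types, the chance of missing them in 40 draws would be about (1 − p)^40. Setting that to 0.05 gives p = 1 − 0.05^(1/40), or about 7.2%, which is roughly 65 tubes. Sampling without replacement makes this slightly conservative, but you tested so little of the archive that the difference hardly matters.

Enter: "All 40 randomly selected isolates shared one porA type. With 95% confidence, no more than about 7.2% of the 900 archived isolates are of another type."

No further laboratory work is needed. If you want a limit below 5%, a random sample of 59 tubes, all matching, would provide it.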